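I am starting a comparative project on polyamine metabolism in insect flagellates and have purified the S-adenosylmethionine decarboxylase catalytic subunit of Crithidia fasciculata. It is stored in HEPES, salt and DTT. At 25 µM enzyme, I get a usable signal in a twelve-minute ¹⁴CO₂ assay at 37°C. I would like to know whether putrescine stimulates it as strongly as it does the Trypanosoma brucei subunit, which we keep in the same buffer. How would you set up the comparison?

Make sure each enzyme has finished responding to putrescine before you give it substrate. The T. brucei protein appears to activate slowly even at millimolar concentrations, and reportedly reaches its full rate after two hours at 37°C with no change in basal activity. A twelve-minute assay on fresh mixtures could therefore confuse a slow response with a small one. The evidence for that timing is thin, and it may not carry over to Crithidia, so measure it for both.

1. Dilute each protein to 25 µM in 50 mM HEPES at pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. Leave out substrate.
2. Divide each solution between two capped tubes, one receiving 4 mM putrescine and the other buffer. Prepare matching enzyme-free blanks.
3. Keep all tubes at 37°C and withdraw samples at 0, 30, 60, 120 and 180 minutes.
4. Start each sample with a small volume of warm labelled substrate, maintaining its putrescine concentration. Seal immediately with the CO₂ trap in place, and stop with acid after a short interval within the linear range.
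5. Plot blank-corrected rate against preincubation time, t. If the rise looks exponential, fit v(t) = v∞ − (v∞ − v₀)exp(−kt), where v₀ is the starting rate, v∞ the plateau and k the activation rate constant. A wait of 3/k delivers 95% of the rise.
6. Inspect the putrescine-free rates. If they fall, your ratio will grow for the wrong reason, so shorten the wait.
7. Run the comparison in replicate, always warming an enzyme's two arms equally. Plan on two hours for T. brucei. For Crithidia, use the time its curve supports, and omit the wait if activation is immediate.
8. Divide each stimulated rate by its own control, or compare kcat/Km if you titrate substrate. Report the preincubation time beside each ratio.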